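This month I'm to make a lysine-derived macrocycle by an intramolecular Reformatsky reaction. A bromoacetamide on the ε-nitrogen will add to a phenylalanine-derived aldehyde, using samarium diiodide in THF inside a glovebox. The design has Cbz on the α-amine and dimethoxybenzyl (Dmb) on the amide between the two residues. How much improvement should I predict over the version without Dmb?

Air would be most people's concern with this reductant, but the glovebox deals with that. My own attention goes to the short distance between the conformational aid and the carbonyl being attacked. A substituent big enough to reshape a chain is often big enough to get in a nucleophile's way.

This Dmb would hang from the nitrogen on the aldehyde's α-carbon. When the corresponding 12-membered lactam is closed by phosphonate olefination, that placement can give no ring, probably for steric reasons. A samarium enolate could differ, but I suspect that my promised improvement would be a loss.

The olefination succeeds with Dmb on the lysine ε-nitrogen, so that's my first candidate. I'll reductively aminate Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.3 equivalents) and NaBH₃CN, then bromoacetylate at the stage where that route phosphonoacetylates. Before quoting any yield, I'll close a little of each Dmb isomer alongside the unsubstituted compound and compare how much cyclic monomer they give.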